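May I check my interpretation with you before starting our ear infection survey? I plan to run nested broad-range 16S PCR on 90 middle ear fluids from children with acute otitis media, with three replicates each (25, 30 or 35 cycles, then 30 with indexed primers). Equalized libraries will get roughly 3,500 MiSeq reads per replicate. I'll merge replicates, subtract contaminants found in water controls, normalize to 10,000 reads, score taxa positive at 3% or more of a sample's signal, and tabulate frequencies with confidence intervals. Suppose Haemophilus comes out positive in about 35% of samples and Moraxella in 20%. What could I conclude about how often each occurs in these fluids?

Broad-range PCR makes all the 16S templates in a fluid compete, and equalizing libraries discards information on total load, so you measure each taxon's share. With about 10,500 merged reads, your cutoff is roughly 300 reads. Could a real occupant fall below that? Quite easily, because mixed infections are common in acute otitis media, and the partners can differ by orders of magnitude. Moraxella at 100,000 copies beside ten million pneumococcal copies would make up about 1% and score negative, although the same amount alone would be strongly positive. Your 55 to 65 cycles can skew those shares further, and deeper sequencing won't overcome a percentage cutoff.

So you could conclude that Haemophilus contributes at least 3% of the signal in about 35% of fluids (95% interval roughly 26–45%), and Moraxella in 20% (roughly 13–29%). Actual occurrence could be substantially higher, and those intervals don't cover the undercount, which may differ between the genera. To estimate how often each is present, run specific qPCR on all 90 extracts.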